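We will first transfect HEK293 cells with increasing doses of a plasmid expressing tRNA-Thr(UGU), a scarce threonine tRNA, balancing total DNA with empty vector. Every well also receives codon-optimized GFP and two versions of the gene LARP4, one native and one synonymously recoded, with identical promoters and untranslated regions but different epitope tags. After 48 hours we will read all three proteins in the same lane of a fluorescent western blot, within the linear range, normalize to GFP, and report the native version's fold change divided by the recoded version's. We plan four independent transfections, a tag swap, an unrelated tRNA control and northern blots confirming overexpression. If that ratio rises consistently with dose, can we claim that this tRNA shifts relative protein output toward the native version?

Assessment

Extra tRNA could change GFP expression, and so could LARP4 itself, since it stabilizes messenger RNAs. That would matter if we reported either protein's fold change alone. Here, though, we divide native over GFP by recoded over GFP, with all three signals coming from one lane, so GFP cancels exactly. We are left with the native-to-recoded ratio at each dose relative to its baseline, and shared differences in loading or transfection efficiency drop out too.

Could something other than this tRNA favor one version? Rising plasmid doses might compete for expression machinery or stress the cells, but total DNA is constant, the promoters and untranslated regions match, and both transcripts share the same pool of LARP4 protein. Their coding sequences could still respond differently to a general tRNA burden, which is what the unrelated tRNA tests. The northern blots establish that the intended tRNA actually rises.

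Detection is another possible source of bias, because the two proteins are nearly the same size and are read through different antibodies. Separate fluorescence channels distinguish them, and within the linear range any constant difference in antibody sensitivity disappears from each fold change. A dose-dependent effect of a tag would follow that tag in the swap, whereas an effect of the coding sequence would stay with the native version.

That leaves the meaning of a rising ratio. The native protein might increase, the recoded protein might decrease, or both might rise unequally, and the cause could lie in translation or in messenger RNA stability. Those alternatives would undermine a claim about faster decoding of particular threonine codons. Every one of them, however, is a shift in relative protein output toward the native version, which is all we propose to say.

So yes, if the ratio rises consistently across the four transfections, survives the tag swap and is not reproduced by the unrelated tRNA, we can make that claim with high confidence. The experiment should proceed as designed.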